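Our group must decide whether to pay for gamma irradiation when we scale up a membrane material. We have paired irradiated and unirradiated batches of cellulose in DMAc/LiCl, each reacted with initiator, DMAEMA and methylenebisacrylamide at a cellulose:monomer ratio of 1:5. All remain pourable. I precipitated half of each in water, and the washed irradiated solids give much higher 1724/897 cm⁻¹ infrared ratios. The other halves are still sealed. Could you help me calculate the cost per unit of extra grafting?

Hold off on the costing until you have remeasured the sealed halves. Your solids probably include crosslinked PDMAEMA microgel, which survives washing and can account for most of the ester band. Irradiation can increase that gel, making the grafting benefit look several times larger than it is.

1. Examine a drop by dark-field microscopy for particles near 30 µm.
2. Keeping water out, mix 10 mL of each batch with 40 mL of DMAc holding about 6.6 wt% LiCl.
3. Pellet the particles at about 1,450 × g for 10 minutes, then clarify the supernatant on a 10–16 µm sintered funnel.
4. Regenerate the filtrate in 500 mL of deionized water. Soak product and pellet separately for five days, refreshing the water every two days, and vacuum-dry.
5. Remeasure R = I(1724)/I(897). Cellulose signal in the pellet warns that the soluble fraction may not represent the batch.

Divide the added cost by R(irradiated) − R(unirradiated), using the separated values, provided the difference exceeds replicate scatter. No fixed factor can correct your earlier readings. This prices a relative index, and pricing per gram would require calibration against known blends.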